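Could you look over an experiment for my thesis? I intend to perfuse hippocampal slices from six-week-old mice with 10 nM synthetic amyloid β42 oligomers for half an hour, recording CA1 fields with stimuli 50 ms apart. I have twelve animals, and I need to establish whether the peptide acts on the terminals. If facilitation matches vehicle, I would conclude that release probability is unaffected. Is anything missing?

Make FM1-43 unloading your primary measurement, using slices from those same mice. At your synapse and dose, oligomers can increase release while ordinary facilitation stays unchanged.

Use 300 µm slices at 35°C, with 2 mM calcium, 1 mM magnesium, 10 µM NBQX and 50 µM APV. Add 20 µM dye 3 minutes ahead of 1,200 stimuli at 10 Hz, and remove it 2 minutes afterward. Following 15–20 minutes in 0.2 mM ADVASEP-7, unload at 10 Hz and image every 15 seconds.

As backup, repeat your recordings with 100 µM cyclothiazide, an inhibitor of AMPA receptor desensitization, in both arms, keeping time-matched slices without it. Oligomers can lower the paired-pulse ratio under those conditions. The drug's own effect differs between labs, so check your control ratio before and 10 minutes after adding it, against time-matched solvent. Consider masking by desensitization only if that ratio rises and oligomers blunt the rise.

Reserve imaging slices from every animal, and report increased release if oligomers shorten the unloading half-life, even with identical facilitation.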